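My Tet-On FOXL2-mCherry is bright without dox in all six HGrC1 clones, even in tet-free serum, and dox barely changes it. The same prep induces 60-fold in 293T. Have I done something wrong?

Probably not. HGrC1 was immortalized with a Tet-Off system and still makes its activator, tTA, which binds the same operators as your rtTA and drives your promoter without dox. Tet-free serum leaves tTA fully active, and 293T has none. With dox, tTA lets go and your rtTA probably takes over, leaving expression almost unchanged.

To confirm this, transfect parental HGrC1 with a TRE reporter lacking rtTA, with and without 1 µg/mL dox for 48 hours. Include untransfected cells and a 293T control.

1. If the reporter is bright and dox suppresses it, as I'd expect, tTA is responsible. Confirm by PCR on parental DNA, since the rtTA in your clones is closely related, then move to a cumate switch or a Shield-1 destabilizing domain. More Tet-On clones won't help.
2. If it is bright either way, endogenous factors are probably activating the promoter. Change systems, since even the tighter TRE3G responds to tTA.
3. If it stays dark despite good transfection, suspect high copy number or integration effects in your clones. Rebuild with less DNA or an MOI below 0.3, sort dark cells without dox, and screen those for induction.

If sustained FOXL2 expression suits your experiment, use your clones as constitutive lines, alongside identically selected mCherry-only controls. If you need induction from this vector, KGN is an alternative, although it carries FOXL2 C134W. In HGrC1, dox could also turn down the immortalizing genes, so check dox-treated parental cells before attributing any growth effect to FOXL2.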